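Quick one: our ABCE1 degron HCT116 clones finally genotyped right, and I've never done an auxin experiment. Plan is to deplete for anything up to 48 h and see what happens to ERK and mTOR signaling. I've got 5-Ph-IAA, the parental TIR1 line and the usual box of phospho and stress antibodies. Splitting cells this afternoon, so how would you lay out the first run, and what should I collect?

I'd concentrate on the first eight hours. ABCE1 is essential for ribosome recycling, so by 24 to 48 h, signaling will largely reflect failing translation and sick cells.

1. Seed two clones and the parental line at about 200,000 cells per six-well well. Check that your TIR1 is the F74G or F74A variant that 5-Ph-IAA requires.
2. Starting tomorrow, give 1 µM 5-Ph-IAA for 0, 1, 2, 4, 8, 24 and 48 h, staggered for one harvest, with DMSO controls. Spike it in, since fresh medium stimulates both pathways.
3. Treat parental cells with cycloheximide at about 0.03, 0.3 and 3 µg/mL for 2 and 8 h. Inhibiting translation can itself activate mTORC1 and ERK. If you later pursue a change at 24 or 48 h, extend the treatment to match.
4. Pulse duplicate wells with 10 µg/mL puromycin for the last ten minutes. Borrow an anti-puromycin antibody if necessary, since normal stress blots can't exclude a fall in translation.
5. Note confluence, then lyse on ice with protease and phosphatase inhibitors. Blot for ABCE1, puromycin, cleaved PARP, and phospho and total ERK, S6K, 4E-BP1, eIF2α and p38.

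Run the ABCE1 blot first, expecting substantial loss within a few hours, and compare untreated clones with parental cells for basal depletion.

A signaling change is worth pursuing if both clones show it before translation falls, or it exceeds what cycloheximide causes at a similar depth and duration of inhibition. Otherwise, it is probably a general response to reduced translation.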